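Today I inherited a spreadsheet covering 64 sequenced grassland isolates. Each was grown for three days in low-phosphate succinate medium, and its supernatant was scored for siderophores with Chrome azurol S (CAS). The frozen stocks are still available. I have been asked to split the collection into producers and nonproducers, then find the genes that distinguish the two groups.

The gene comparison will only be as good as my labels, and so far "nonproducer" means negative on succinate. A strain can secrete almost nothing on that substrate and plenty on glucose. The reverse also happens, so simply switching would mislabel other isolates.

I will therefore regrow the collection first. Precultures, washed three times in saline, will go into M9 without added iron, with 20 mM glucose and succinate in separate tubes. I will add a 5 mM benzoate set if space allows, and sample on days 3, 5, and 9.

Scarce phosphate may also have suppressed production. On several isolates I will compare about 70 mM with 7 mM, noting biomass and final pH. If full strength yields more, I will keep it and limit CAS interference by diluting supernatants and blank fivefold in water, with desferrioxamine B standards in equally diluted medium.

Each genome gets its strain's highest dilution-corrected titer. Any remaining negative that grows poorly or forms a halo on CAS agar needs another medium before I label it.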